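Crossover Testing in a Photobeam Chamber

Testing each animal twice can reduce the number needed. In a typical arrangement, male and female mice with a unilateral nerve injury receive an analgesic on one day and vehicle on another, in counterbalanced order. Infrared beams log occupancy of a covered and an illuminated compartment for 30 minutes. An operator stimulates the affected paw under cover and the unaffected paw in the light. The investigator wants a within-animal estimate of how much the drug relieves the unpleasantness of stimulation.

Pairing removes stable differences between animals, but a mouse is a useful control for itself only if avoidance develops under vehicle. Settings adequate for males may produce none in females, even when the instrument prints similar totals. A pooled paired test then understates the effect by about half in a balanced cohort.

Export the beam records as six five-minute percentages of time in light, and score each session as the sixth minus the first. Assess vehicle sessions separately by sex, requiring a general preference for cover and progressive movement out of it. Report the mean score, its confidence limits and the count of positive scores. Inspect both testing orders, since learning may carry over.

In a sex that meets these conditions, estimate the paired drug-minus-vehicle difference, allowing for test day, and interpret it with crossings and withdrawal thresholds. In a sex that does not, present the records and declare the drug effect inconclusive. Merge the sexes only when both succeed and respond comparably. Female failure is not well documented, so pilot the apparatus with both sexes before assuming either outcome.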